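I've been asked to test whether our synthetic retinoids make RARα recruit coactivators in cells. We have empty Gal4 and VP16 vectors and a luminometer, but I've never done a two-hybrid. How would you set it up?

I'd fuse the coactivator to Gal4 and the receptor to VP16, because Gal4-RARα responds to agonists by itself and would confuse the readout. Use the receptor interaction domain of SRC-1 or SRC-2 with all three central binding motifs (roughly residues 600 to 800), and the human RARα hinge and ligand-binding domain (roughly 155 to 462). Sequence both to confirm the frame. You'll also need a UAS firefly reporter, a Renilla control unless your vector carries one, and dual luciferase reagents.

Seed HEK293T cells in 24-well plates in medium with charcoal-stripped serum, since ordinary serum contains retinoids. At about 70% confluence, transfect each well with 200 ng reporter, 50 ng of each fusion and 10 ng Renilla, making the lipid complexes without serum. In the pilot, also try 50 ng of unfused RXRα plasmid, as RAR's partner can be limiting. Balance total DNA with empty vector.

The next morning, treat triplicate wells with vehicle or 1 µM all-trans retinoic acid, keeping DMSO at 0.1%. Read 18 to 24 hours later, divide firefly by Renilla and express that relative to vehicle. Include each fusion with the opposite empty vector, with and without ligand. You want at least severalfold induction that depends on both fusions. If it's flat, check Renilla for transfection and blot for the fusions.

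Then test your compounds from 0.1 nM to 10 µM in three independent experiments, reporting EC50 and maximum response relative to retinoic acid. Falling Renilla at high doses warns of toxicity. Handle retinoids in dim light and freeze single-use aliquots. Retest inactive compounds against a half-maximal dose of retinoic acid, since they may be antagonists.

Swap in a Gal4-NCoR interaction domain to measure corepressor release or inverse agonism. If you only need to rank agonists, Gal4-RARα alone is simpler, while TR-FRET with purified receptor and a coactivator peptide is better for showing that recruitment is direct.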